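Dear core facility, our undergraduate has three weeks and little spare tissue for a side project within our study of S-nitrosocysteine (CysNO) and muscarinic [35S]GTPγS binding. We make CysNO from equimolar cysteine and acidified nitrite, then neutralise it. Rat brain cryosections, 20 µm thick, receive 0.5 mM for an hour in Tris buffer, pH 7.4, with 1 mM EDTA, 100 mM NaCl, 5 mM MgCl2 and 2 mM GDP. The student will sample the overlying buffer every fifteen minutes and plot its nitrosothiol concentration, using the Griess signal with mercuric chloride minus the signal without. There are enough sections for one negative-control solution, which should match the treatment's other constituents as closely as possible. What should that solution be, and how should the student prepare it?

Plain buffer omits the salts and reaction products, so it matches poorly. Cysteine and nitrite mixed without acid look closer, but the sections would meet 0.5 mM free thiol, which the treatment largely lacks and which could alter receptor disulfides. That mixture could also form some nitrosothiol on meeting the acidic Griess reagent. Decomposed CysNO from the same batch is better, since it supplies the same salts plus the cystine and nitrite that the treatment generates.

Can the student just leave some working solution on the bench? CysNO is famously short-lived, but much of that instability comes from trace copper and iron. In this buffer, the molecule finds those metals bound by 1 mM EDTA. The excess magnesium won't free them, because they bind EDTA far more tightly. CysNO could therefore last for hours, and a supposedly spent control might still be an active donor. The decomposition has to happen before it meets EDTA.

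Ageing the concentrated stock avoids the chelator, but poorly soluble cystine could precipitate. Near working strength there would be only about 0.25 mM, which should stay dissolved. Nitrite will give a Griess signal, but it appears with and without mercury, so the planned subtraction handles it at a dilution within the linear range.

I would use spent CysNO. The student should dilute part of the neutralised preparation to about 0.55 mM in the Tris and NaCl at pH 7.4, without EDTA, and leave it loosely capped under bright light at room temperature for a day or two. Then EDTA, MgCl2 and GDP go in, with the volume adjusted to a nominal 0.5 mM and pH 7.4. Before using any sections, the student should confirm that the mercury-dependent signal is indistinguishable from zero, with fresh CysNO as the comparison. I'm confident in this control, while the time needed is an estimate that this check will settle.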